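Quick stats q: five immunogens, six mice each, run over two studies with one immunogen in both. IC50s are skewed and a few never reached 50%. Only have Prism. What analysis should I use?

Analyze log10 IC50, with one value per mouse, using a two-way ANOVA with immunogen and study as factors and no interaction. Logs usually fix the skew, and the shared immunogen lets the model estimate the shift between studies.

In a recent Prism version, use a Grouped table with studies as rows, immunogens as columns and mice as subcolumns, leaving untested combinations blank. Choose the main effects only model, then Tukey's test for all pairs, or Dunnett's if you only care about comparisons with one reference. Comparisons across studies rest entirely on the shared group, so they'll be less precise and assume the shift affects all immunogens equally.

Keep the mice that never reached 50%, but don't use extrapolated IC50s. Assign them half the lowest serum dilution tested (10 if you started at 1:20), or twice the top concentration if you used purified antibody. Rerun with those values at the limit itself to check that your conclusions hold.

If they don't, or a group has more than one or two such mice, use Kruskal-Wallis with Dunn's test within each study, with those mice tied as weakest, and keep comparisons across studies descriptive.

Plot every mouse on a log axis with geometric means, marking the limit and showing nonresponders as open symbols. Antilog the differences and their 95% confidence intervals to report fold changes.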